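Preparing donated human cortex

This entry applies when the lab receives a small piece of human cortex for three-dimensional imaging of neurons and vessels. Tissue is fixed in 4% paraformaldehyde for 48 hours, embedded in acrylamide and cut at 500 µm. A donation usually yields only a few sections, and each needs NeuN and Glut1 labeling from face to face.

Start with 48 hours in 200 mM SDS at 37°C, and adjust by staining depth. Waiting for transparency can spoil a donation, because labeling peaks at one to two days and recedes by three, probably as epitopes are damaged.

1. Prepare tissue from three mice exactly like the human tissue, so that it can serve as a substitute.
2. Clear matched pieces for one, two and three days. Reports from other groups conflict, so we verify the timing ourselves.
3. Apply each antibody for 18–24 hours, because long incubations hide penetration differences.
4. Image all depths with unchanged settings. Subtract each plane's mean outside the segmented structures from its mean inside to remove background.
5. Compare both peak brightness and the depth where signal halves, since epitope loss can imitate good penetration.
6. Adopt a time that suits both antibodies, or process them separately, because targets differ.
7. Confirm specificity and central labeling on one human section, since mouse tissue guarantees neither. Retest the timing for long-fixed specimens, which may behave differently.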